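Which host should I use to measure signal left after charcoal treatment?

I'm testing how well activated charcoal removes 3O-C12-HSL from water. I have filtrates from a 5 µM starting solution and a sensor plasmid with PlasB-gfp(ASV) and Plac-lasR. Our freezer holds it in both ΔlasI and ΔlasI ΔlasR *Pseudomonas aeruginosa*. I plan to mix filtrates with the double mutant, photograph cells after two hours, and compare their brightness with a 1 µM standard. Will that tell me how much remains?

Take the ΔlasI strain. Plac-lasR may provide no detectable receptor activity in this species, in which case the double mutant would make any charcoal look perfect. Experience differs among labs, so try both strains with solvent and 1 µM signal for about six hours. The double mutant is usable only if it responds.

Two hours is probably too soon as well. GFP(ASV) can have a half-life of roughly six hours here, so brightness builds slowly, and dilute samples turn cells on later. Follow weak and strong standards for at least six hours before fixing a reading time. Use uninduced exponential cells for every filtrate, since induced ones can glow for half a day.

Finally, replace your single standard with a log-spaced series from about 1 nM to at least 10 µM, plus solvent. Your 1 µM point could be far beyond saturation or still on the slope. Establish the plateau, add standards near the midpoint, and dilute filtrates into that region. Record growth and the fraction of cells ON alongside brightness.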